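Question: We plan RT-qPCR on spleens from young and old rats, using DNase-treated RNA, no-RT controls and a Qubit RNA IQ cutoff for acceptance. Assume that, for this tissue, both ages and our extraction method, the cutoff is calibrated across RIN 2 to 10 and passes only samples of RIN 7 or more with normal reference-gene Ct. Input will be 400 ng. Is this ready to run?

Best answer: People will ask about genomic DNA, but your DNase step and controls cover that. What caught my eye was an indirect score guarding RNase-rich material. Such a score misleads when it stays high in damaged samples and nobody has checked that end of its range. In freshly isolated neonatal pig islets, for instance, IQ can pass RNA with an electrophoretic integrity number (RIN) of only 2 or 3, and the late amplification then resembles low expression.

Your calibration, however, includes severely degraded RNA from your own material, and the cutoff rejects it. That is exactly the validation IQ needs before it can stand alone. Apply your cutoff, reverse transcribe 400 ng from each passing sample, and run the plates as planned.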